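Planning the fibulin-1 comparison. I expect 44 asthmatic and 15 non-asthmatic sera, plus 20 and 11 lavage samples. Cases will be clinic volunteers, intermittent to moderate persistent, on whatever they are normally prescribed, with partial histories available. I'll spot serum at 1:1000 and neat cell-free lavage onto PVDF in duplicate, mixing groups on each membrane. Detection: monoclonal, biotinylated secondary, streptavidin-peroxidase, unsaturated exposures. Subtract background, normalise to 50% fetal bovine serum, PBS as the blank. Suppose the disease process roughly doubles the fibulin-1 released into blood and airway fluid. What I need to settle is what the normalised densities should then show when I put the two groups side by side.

Many cases will be taking inhaled corticosteroids and the controls will not, so treatment partly travels with diagnosis. Could that hide a doubling? The drugs would have to roughly halve fibulin-1 across the whole asthmatic group. Systemic exposure at usual inhaled doses is low, making that unlikely in serum. Airway exposure is higher, but steroids suppress inflammation much more reliably than matrix production, and some intermittent cases will be using only a reliever. I have no good reason to expect cancellation, or a drug-induced rise of comparable size. I'll tabulate steroid use where the histories allow.

Both groups share each membrane and the same fetal bovine serum reference, so normalisation preserves their ratio, and unsaturated exposures should keep density roughly proportional to antigen.

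Normalised densities should therefore be higher in asthmatics, by roughly twofold in both serum and lavage, with some overlap between individuals. The serum estimate, at 44 versus 15, should be the tighter one. Lavage, at 20 versus 11 and with variable fluid recovery, will scatter more.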